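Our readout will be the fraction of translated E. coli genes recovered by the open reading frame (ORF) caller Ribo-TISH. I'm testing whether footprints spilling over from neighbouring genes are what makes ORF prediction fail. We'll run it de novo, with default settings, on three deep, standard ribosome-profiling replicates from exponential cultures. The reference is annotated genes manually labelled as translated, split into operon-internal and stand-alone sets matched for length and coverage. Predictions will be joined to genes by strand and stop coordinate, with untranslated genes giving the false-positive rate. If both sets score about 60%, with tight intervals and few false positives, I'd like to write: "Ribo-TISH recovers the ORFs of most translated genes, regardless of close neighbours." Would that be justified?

The design removes several easy explanations. Matching on length and coverage prevents either set from being favoured by stronger signal, three deep replicates limit sampling noise, and manual labels avoid judging the caller against its own output. The untranslated genes would expose indiscriminate calling. A recovery of 60% with tight intervals also warrants "most", although it leaves many failures unexplained.

What remains is what counts as recovery. Joining on strand and stop coordinate establishes that a prediction lies in the right gene and reading frame. An ORF, however, also has a start, and a bacterial gene typically offers several in-frame candidates sharing one stop. A prediction that is badly truncated, or extended upstream, would score exactly like a correct one.

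That might be a tolerable simplification if starts were reliably determined or irrelevant to the hypothesis. Neither can be assumed here. Standard profiling does not specifically trap initiating ribosomes, and bacterial footprints give relatively blurred positional information, so the caller has limited evidence for choosing among starts. Moreover, footprints from an upstream neighbour fall around the start of the next gene, precisely where they could shift that choice while leaving the stop unchanged. The scoring is therefore blind to one of the most direct ways spillover could cause failure.

For illustration, both sets could score 60% by stop, while complete ORFs were correct for 50% of stand-alone genes and 20% of operon-internal genes. Both halves of the proposed sentence would then be wrong. A low false-positive rate would offer no warning, because these errors occur within translated genes. Such a gap is only a possibility, but the planned result cannot exclude it, and checking needs no new experiment. Annotated starts are imperfect, though in E. coli they should be good enough to reveal a substantial difference.

The sentence would not be justified as it stands. Stop matching would support "Ribo-TISH detects translation of about 60% of translated genes, at similar rates in operon-internal and stand-alone sets." I recommend rescoring the same predictions with both start and stop required to match, reporting both measures, and claiming ORF recovery only if exact matches also exceed half and are similar in the two sets.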